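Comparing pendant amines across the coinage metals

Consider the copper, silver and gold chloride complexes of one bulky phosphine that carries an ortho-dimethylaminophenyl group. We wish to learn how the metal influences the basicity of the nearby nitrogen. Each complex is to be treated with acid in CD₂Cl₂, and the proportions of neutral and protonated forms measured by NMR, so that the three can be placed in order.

A ranking requires that every complex accept the proton at nitrogen and remain whole. Triflic acid reportedly achieves this for gold, but in at least one silver analogue it protonates phosphorus and removes the metal. Loss of starting material then says nothing about the amine.

For silver, add 1 equiv of HCl at −70 °C and work no warmer than −50 °C. Confirm an N–H signal and new silver-split ³¹P resonance under proton decoupling. Copper needs its own check. Because added chloride may bind the metal, compare only intact products under identical conditions, and report the order as apparent basicity toward HCl.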